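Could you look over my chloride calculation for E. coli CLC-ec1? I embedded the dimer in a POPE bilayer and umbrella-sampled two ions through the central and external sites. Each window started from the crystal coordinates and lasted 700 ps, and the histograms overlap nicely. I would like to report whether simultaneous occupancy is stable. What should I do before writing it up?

Plot the lining residues' torsions per window, especially F357 χ1. Its side chain points away, but its amide coordinates chloride, and leaving it free in short windows can erase the two-ion minimum despite good overlap.

Make two maps, restraining χ1 near −160° throughout one and −70° throughout the other. Unbias and report them separately, as their zeros differ. Then umbrella-sample χ1 with the pore held empty, central-only, external-only and doubly occupied. Each occupancy should favour the rotamer that stabilizes it. Support for −70° is computational, so confirm it with your force field.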